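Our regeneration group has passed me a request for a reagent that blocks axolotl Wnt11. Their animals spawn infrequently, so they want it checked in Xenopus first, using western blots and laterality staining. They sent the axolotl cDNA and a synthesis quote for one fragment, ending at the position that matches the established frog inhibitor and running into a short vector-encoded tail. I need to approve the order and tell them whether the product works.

A single fragment could leave me with a feeble inhibitor and no explanation. Good endpoints don't necessarily carry across orthologs. Moving the stop 12 residues upstream, past the conserved cysteine, makes human WNT11 a better inhibitor and frog Wnt11b a worse one. That knowledge covers just one pair, so I can't predict which way axolotl will go.

First, I'll change the order to include the aligned endpoint, one about 12 residues earlier, and two more neighbors if we can afford them. Each gets an immediate stop codon, because a foreign tail can largely abolish activity.

Second, I'll inject equal amounts of each mRNA dorsally into sibling embryos. Full-length axolotl Wnt11 and the frog inhibitor will be my references.

Third, I'll blot for an epitope present in all the axolotl constructs. Relative abundance is the band divided by its loading control, divided again by the same ratio for full length. A faint band warns of weak activity, though it can't tell me about degradation or secretion. A non-reducing gel can check dimerization, but weak inhibitors can dimerize too.

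Fourth, I'll classify pitx2c as left, right, bilateral or absent. I want a well-expressed construct that increases the absent class. Excess active Wnt11 mainly gives bilateral expression, so a pooled abnormal score could reward the wrong activity. Gastrulation defects and a lower β-catenin reporter signal won't settle it, since active and inhibitory forms cause both.

Fifth, I'll check the leading candidate for reduced nodal1 in the left-right organizer, injecting plasmid so that later, lower expression helps spare the tissue. Rescue by wild-type ligand would support specificity.

Finally, I'll set embryo numbers from each construct's own pilot rates. My report will say that the ranking comes from overexpression in frog and still needs confirming in axolotl.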